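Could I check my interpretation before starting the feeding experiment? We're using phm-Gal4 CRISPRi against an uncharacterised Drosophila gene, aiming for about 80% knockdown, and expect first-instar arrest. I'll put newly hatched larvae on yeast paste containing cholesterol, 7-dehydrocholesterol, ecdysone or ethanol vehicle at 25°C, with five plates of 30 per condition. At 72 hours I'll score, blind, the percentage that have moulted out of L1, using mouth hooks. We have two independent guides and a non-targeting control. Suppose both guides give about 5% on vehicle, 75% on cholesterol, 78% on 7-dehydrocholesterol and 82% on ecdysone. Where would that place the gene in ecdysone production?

Those numbers would show a convincing rescue, so the question is how much position you can extract from it. An off-target effect is unlikely with two guides agreeing and a normal non-targeting control. Death or gross failure of the prothoracic gland also fits poorly, because ecdysone could bypass a missing gland, but cholesterol needs a working one to convert it.

I wouldn't read an order into 75%, 78% and 82%. With five plates per condition, those differences could easily be plate variation. Moreover, 72 hours is roughly two days beyond the normal first moult, so a larva making hormone slowly scores the same as one fully restored.

The harder issue is the 20% of expression you expect to retain. Placing a gene upstream of whichever compound rescues it works when the block is complete, since extra substrate cannot pass through an absent enzyme. It can pass through a depleted one, provided that enzyme isn't already saturated. Yeast supplies mainly ergosterol and essentially no cholesterol, so your supplement could raise the supply of a preferred substrate considerably. A weakened Neverland step, a later conversion or a regulator of those enzymes might then deliver just enough ecdysone for one late moult. A defect in sterol uptake or trafficking would give the same pattern, and your endpoint cannot separate these possibilities.

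I would read the result as showing that the gene supports ecdysone production and that extra sterol can overcome its partial loss. I'm fairly confident of that much. Cholesterol handling would be the leading hypothesis, but its position would remain unassigned. Run the feeding as planned, and before claiming that the gene acts upstream of 7-dehydrocholesterol, repeat the panel in a verified null, restricted to the gland if necessary. Cholesterol rescue that persists there would support a role in sterol supply, whereas losing it while keeping rescue by a later compound would point to a step within synthesis.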